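Confirmation is weak whenever one flaw could deceive every test used.

A fragile drug milled with a carrier may pass thermal, diffraction and infrared checks even though much has been lost, probably to heat and shear. A depleted powder resembles a successful product in all three, and the shortfall appears only when intact drug is assayed.

Protein export timed by freeing a tethered cargo can look slow after long starvation while other assays look normal. The freeing step may be responsible, so further tethered cargoes can't prove a general defect. Each case calls for a measurement that bypasses the doubtful step.

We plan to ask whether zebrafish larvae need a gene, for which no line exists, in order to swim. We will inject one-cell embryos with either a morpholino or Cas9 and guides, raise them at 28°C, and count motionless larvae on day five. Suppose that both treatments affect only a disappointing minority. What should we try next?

Both approaches end in a sign that many faults can produce, and repeating such tests can strengthen a wrong answer. A motionless larva, like the powder's signals, doesn't reveal its cause. Higher doses or further injected reagents might just add sick fish and make a dispensable gene look required.

Treat this as a suspicion in fish. In Drosophila, RNAi and somatic CRISPR can agree on immobility that germline nulls lack, and boosting RNAi makes spurious harm more likely. Proceed as follows.

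1. Report for now only that the reagents impair swimming.
2. Raise founders and sequence two independent, heritable deletions that remove essential coding sequence and shift the frame.
3. Score larvae carrying both on day five at 28°C. If they are motionless, claim a requirement, ideally with rescue.
4. If they swim normally, inject each reagent into nulls and wild types. Protected nulls suggest compensation, and affected nulls indicate an artifact of that reagent.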